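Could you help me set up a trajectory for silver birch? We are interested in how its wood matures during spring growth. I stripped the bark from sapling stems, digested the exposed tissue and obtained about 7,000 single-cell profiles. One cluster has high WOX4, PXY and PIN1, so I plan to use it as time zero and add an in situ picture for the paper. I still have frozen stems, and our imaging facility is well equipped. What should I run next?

Leave time zero unset for now. Most initials probably left with the bark, and that cluster may be differentiating ray parenchyma. Rays adjoin the cambium, so your picture could appear to confirm a backward trajectory.

Put your effort into sequencing three laser-dissected replicates each of fibers, pitted vessels and rays. Use transverse cuts for fibers and tangential cuts for the others, taking only central rays to avoid fiber contamination. Label clusters where whole-transcriptome correlation agrees with shared upregulated genes (at least twofold, adjusted P below 0.05).

Cross-check for photosynthesis genes in rays, expansins in vessels and strong wall programs in fibers. Very low ANT and PEAR1 would suggest that you lost initials and phloem.

Then work backward from those endpoints to candidate ray and fusiform origins, where meristem genes should peak. If your chosen cluster matches rays, development runs into it. If its identity stays uncertain, publish without arrows.

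This advice comes from poplar, and results vary among labs, so use the references to see whether it holds in birch.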